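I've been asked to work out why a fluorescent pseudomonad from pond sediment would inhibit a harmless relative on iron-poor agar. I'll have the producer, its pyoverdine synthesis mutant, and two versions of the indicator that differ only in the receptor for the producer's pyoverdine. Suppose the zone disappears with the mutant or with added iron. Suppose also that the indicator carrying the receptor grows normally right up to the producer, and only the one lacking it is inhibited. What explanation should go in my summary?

The usual move is to blame pyoverdine once the mutant and added iron both erase the zone, and its weakness is that those tests switch off the same pathway. Anything else depending on that pathway would disappear too. With only those two readings, I would write that inhibition needs the gene and low iron, then test purified pyoverdine at the producer's level before naming it.

But I also have the indicator pair. Both versions face the same wild-type colony and everything it secretes. All that changes is whether they can take up iron bound to its pyoverdine. If a separate antimicrobial were making the zone, I would expect it to inhibit the receptor-bearing version as well. Normal growth there means that access to the bound iron decides the outcome.

So the job needs only the planned plates. I'll use one agar batch, match the lawn densities and measure zones from independent cultures. Given those readings, my summary will say that the producer inhibits this indicator by withholding iron with pyoverdine.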